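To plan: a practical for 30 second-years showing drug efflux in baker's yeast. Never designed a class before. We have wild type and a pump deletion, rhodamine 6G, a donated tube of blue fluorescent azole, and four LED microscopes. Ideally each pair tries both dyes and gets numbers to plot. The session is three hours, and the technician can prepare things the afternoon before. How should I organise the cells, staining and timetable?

I'd give each pair six tubes: both strains with rhodamine, with and without glucose, and both with azole in growth medium. The dyes need different loading because fluorescent azoles can leave even pump-deficient cells dark in PBS, with or without glucose, probably because visible uptake needs growth. Microscope time is your bottleneck, so have students take pictures and measure them on laptops.

The afternoon before, the technician should grow both strains in YPD to an OD600 of about 1, wash twice, and refrigerate in glucose-free PBS. Allow 200 ml per strain, and start overnight cultures too. Two hours before class, resuspend the washed cells at OD 2 in PBS with 5 mM 2-deoxyglucose at 30 °C to deplete ATP. For the azole, dilute the overnights 1:50 into YPD plus adenine and shake at 30 °C. Dispense the dyes ready diluted, and provide gloves.

1. From 0 to 15 minutes, explain the experiment and collect predictions.
2. At 15, add 10 µM azole to 1 ml of each growing culture and shake for an hour. Load 1 ml of each starved strain with 10 µM rhodamine until 50.
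3. From 50 to 65, wash the rhodamine samples twice in cold PBS and split each.
4. From 65 to 85, incubate these at 30 °C, one half with 2% glucose and one without. At 75, wash the azole samples twice in cold PBS. Then put everything on ice.
5. From 85 to 165, image in four 20-minute rounds. Waiting pairs practise in Fiji, then measure 20 cells per condition and subtract background.
6. From 165 to 180, plot the class results, using each pair's mean as one point.

With rhodamine, wild type plus glucose should dim markedly while the deletion stays bright. With azole, the deletion should be brighter. Fix the exposure for each dye, focus in brightfield, and express rhodamine as a percentage of the no-glucose sample and azole as a percentage of the deletion.

Rehearse once a week or two ahead, including the wait on ice, and keep those images as backup data. The azole needs suitable UV or violet excitation, and these conditions are for coumarin azoles in Candida albicans, so try both your strains in PBS, PBS with glucose and growth medium. Use the lowest dose that clearly labels the deletion. If it disappoints, make it a demonstration.

If the microscopes lack cameras, or you have a plate reader, measure rhodamine in the supernatant at roughly 525 nm excitation and 555 nm emission. Sampling every five minutes also gives a nice time course.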